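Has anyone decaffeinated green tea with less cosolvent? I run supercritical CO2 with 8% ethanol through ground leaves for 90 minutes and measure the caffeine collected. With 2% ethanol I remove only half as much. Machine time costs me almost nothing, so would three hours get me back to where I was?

Collect timed fractions for at least three hours at both ethanol levels, and estimate a separate plateau from each plot of cumulative caffeine per gram. Your relative removal will be one half times the 2% run's own gain between 90 and 180 minutes. Simply waiting can fail because weaker fluid may reach less of the caffeine. If its curve has already levelled, expect roughly 55% of your former removal. If it keeps climbing, you could get close. Published outcomes vary, so let your own tea's late fractions decide.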